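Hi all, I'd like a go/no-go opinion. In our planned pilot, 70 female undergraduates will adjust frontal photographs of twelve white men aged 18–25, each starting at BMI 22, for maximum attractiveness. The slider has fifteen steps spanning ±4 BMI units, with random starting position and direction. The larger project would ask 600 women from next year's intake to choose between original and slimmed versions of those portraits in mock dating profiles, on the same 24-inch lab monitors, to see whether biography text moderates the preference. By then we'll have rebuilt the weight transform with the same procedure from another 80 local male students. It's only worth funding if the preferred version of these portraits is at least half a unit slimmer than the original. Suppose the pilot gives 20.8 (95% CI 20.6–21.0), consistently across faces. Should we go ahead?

The funding threshold is BMI 21.5, and even the upper confidence limit of 21.0 clears it by half a unit. What matters is whether the slider could manufacture that margin, or whether it could vanish in the larger project.

Fifteen steps across eight units are about 0.57 units apart, but averaging over many settings resolves much smaller differences. Random starting position and direction deal with anchoring and side preferences, while any pull toward the middle of the range favors 22 and would understate the effect. Consistency across faces rules out one or two unusual portraits driving the mean.

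A deeper concern is that the transform's BMI scale might not match real weight loss, or that facial preferences might not extend to bodies or other populations. That would undermine a claim about ideal male weight. Here, however, the criterion concerns these portraits, which will be shown on the same monitors to the next intake of the same population. Choosing between profiles may give a weaker preference than adjusting a slider, but how the preference behaves beside biography text is what the project exists to find out.

The rebuilt transform is the remaining untested link, since the pilot could partly reflect quirks of the original reference faces. Yet the same procedure applied to 80 more local men should recover much the same average change in shape. As a matter of calibration, the preferred reduction of 1.2 units would have to shrink by nearly 60% to miss the threshold, and nothing described suggests a discrepancy of that size.

On that pilot result, the recommendation is go, with high confidence that the funding criterion is met.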